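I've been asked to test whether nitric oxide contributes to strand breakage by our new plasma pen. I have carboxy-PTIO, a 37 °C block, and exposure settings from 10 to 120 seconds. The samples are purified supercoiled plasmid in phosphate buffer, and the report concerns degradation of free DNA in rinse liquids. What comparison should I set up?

I'd be judging a species by whether its scavenger lowers damage, which misleads if the scavenger supplies damage too. Carboxy-PTIO can do that in lymphocytes, giving high comet scores before exposure and hiding any protection. Reports differ across laboratories and cell types, so anyone using cells has to check it alone.

That trouble arises in cells, though. My tubes contain naked DNA, which this compound can protect almost completely, and my report makes no claim about anything living. The ordinary comparison suits the job.

I'll expose plasmid with scavenger or matched buffer over a time course, separate the supercoiled, nicked and linear forms on a gel, and keep to exposures that leave some supercoiled DNA. I'll do three independent runs. Slower loss of the supercoiled band will count as protection, and I'll confirm the attribution to nitric oxide with an unrelated scavenger, as usual.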